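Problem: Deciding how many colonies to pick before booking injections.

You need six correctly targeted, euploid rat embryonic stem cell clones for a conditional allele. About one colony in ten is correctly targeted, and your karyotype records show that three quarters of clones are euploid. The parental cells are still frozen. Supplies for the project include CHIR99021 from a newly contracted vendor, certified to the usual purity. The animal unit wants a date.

Most people would divide six by 0.10 × 0.75 and pick 80 colonies. However, the 0.75 was measured with the previous inhibitor. Another vendor's CHIR99021 can double the aneuploid fraction or worse in about three passages, even in young cultures that grow normally. If clone yield follows bulk euploidy, you could need roughly one and a half to three times as many colonies. Measure the rate afresh before booking.

1. Leave the parental stock frozen. Find or reorder the previous vendor's compound.
2. Thaw one karyotyped vial into two media that differ only in the source of CHIR99021. Repeat with a second thaw if you can.
3. Carry both cultures through at least three passages, about two days apiece.
4. Have someone unaware of the treatments score G-banded metaphases and note the chromosomes affected. Allow about 55 per culture for an 80% chance of detecting a 25-point fall. Twenty will expose only gross damage.
5. Subtract the new euploid fraction from the old. Put an approximate 95% margin of 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new] around the difference, where p is each fraction and n is its metaphase count.
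6. Accept the product only if the cells reach your injection threshold and the interval rules out a fall you cannot tolerate. Count more if it is undecided. If the product fails, run the project with unexposed cells and the previous source.
7. Calculate colonies as 6/(0.10 × p), using the fresh fraction for the product you will use. This yields six clones only on average, so add a reserve before setting the date.
8. Karyotype each candidate before injection, and log the vendor and lot.

It is not known how often vendors differ, and yours may be fine. Mass spectrometry can reveal extra compounds in the bottle, but only examining chromosomes tells you which rate belongs in the plan.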